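"The polymer makes a poor insulator" is the quick verdict when a lipid-polymer membrane leaks beside a tight lipid control. Yet the trouble can lie in the oil used to prepare their supports. Pure lipid tolerates silicone oil, whereas the blend can leak with it, possibly because leftover oil disrupts packing.

Or take soil bacteria, ranked by their output of iron-scavenging molecules. Feed them all succinate, and a strain that is prolific on glucose may make almost nothing. In each case, identical handling has handicapped one competitor.

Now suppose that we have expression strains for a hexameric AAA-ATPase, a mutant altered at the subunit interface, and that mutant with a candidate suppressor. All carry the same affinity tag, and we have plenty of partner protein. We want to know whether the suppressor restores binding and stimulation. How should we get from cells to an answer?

We would instinctively choose one purification for all three, although they may have three different tolerances. The proteins are our membranes or strains, and the buffer is our oil or food. Under an unlucky choice, the double mutant could remain unresponsive, and we would dismiss a working suppressor.

Analogy can't tell us which ingredient to vary. That comes from experience, so far with one enzyme: the nucleotide present during purification can set the apparent phenotype, and a few minutes in ATP won't erase it. And whereas plain hexadecane oil serves both membranes, ADP isn't best for every protein, since it can lower wild-type yield and binding.

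We therefore split all three cell harvests before lysis. One set gets no nucleotide, and the other gets 1 mM ADP in every buffer, with magnesium unchanged. We equalise ADP in the assays, then measure binding, basal rate and rate with saturating partner. We judge suppression within each set, repeat with independent preparations, and report both outcomes.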